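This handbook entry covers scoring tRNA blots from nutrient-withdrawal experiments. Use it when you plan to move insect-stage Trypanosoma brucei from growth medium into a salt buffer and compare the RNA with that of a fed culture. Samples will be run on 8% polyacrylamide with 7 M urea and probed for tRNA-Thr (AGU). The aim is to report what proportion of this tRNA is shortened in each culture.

1. Avoid ranking close bands by length. Tailless tRNA-Thr runs above intact tRNA-Thr here, despite being three nucleotides shorter. Losing the CCA tail presumably slows it.
2. Deacylate with mild alkali, because attached amino acids block ligation.
3. Run samples with and without adapter ligation, using a splint requiring complete CCA. Probe the body, since the band that shifts carries the tail.
4. Probe for leaders and trailers to exclude precursors.
5. Report trimmed/(trimmed + intact), omitting halves. Count the upper band as trimmed unless ligation says otherwise.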